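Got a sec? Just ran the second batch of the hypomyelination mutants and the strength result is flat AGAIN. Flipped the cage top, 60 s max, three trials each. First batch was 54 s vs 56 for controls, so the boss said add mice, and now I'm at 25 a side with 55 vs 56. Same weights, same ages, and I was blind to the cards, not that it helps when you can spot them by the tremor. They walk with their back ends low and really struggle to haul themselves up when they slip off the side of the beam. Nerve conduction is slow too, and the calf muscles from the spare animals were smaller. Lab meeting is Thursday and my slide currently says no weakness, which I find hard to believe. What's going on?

The cage top can hide substantial weakness. Impaired mice can last by keeping still, hooking their hind paws and wrapping their tails, and everything you describe points to the hindlimbs. With means of 55 and 56 out of 60, you're also at the ceiling. More mice can't fix either problem.

Before Thursday, I'd try these in order:

- Plot individual times and the fraction reaching 60 s. Film a few per group, scoring movement, hooking and tail wrapping.
- Retest 10 to 12 per group hanging from a 3 mm metal rod, about 90 cm long, between posts 60 cm above padding. Run three 60 s trials with rests, recording time to fall, hind paw lifting and travel. Controls should inch along, while impaired mice tend to dangle by their forelimbs. Count reaching a post as success. Compare each trial separately, since controls may improve, and use survival analysis with successes censored at 60 s if many succeed.
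- Borrow a grip meter and compare forelimb with hindlimb or four-limb force, averaging five pulls each.

Weakness is likely given the smaller calves, but tremor and poor proprioception can also cause rod falls and a low posture, and slow conduction alone doesn't establish it. If grip is ambiguous, measure muscle force in situ with nerve versus direct stimulation. Check your existing recordings for reduced compound muscle action potential amplitudes, too.

Change the slide to "No difference on 60 s hang (at ceiling, compensation possible); hindlimb weakness suspected," and show the calf data with a video of a mutant struggling back onto the beam.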